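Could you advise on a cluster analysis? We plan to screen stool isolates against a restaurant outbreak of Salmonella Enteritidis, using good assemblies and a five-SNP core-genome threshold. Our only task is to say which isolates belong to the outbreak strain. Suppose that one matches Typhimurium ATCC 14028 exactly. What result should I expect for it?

Expect it to fall far outside the cluster.

A match to a popular control can mislead when it is used to infer origin, since such strains may also live beyond the bench. ATCC 14028 descendants infect people while remaining indistinguishable from stocks in their core genomes, perhaps through repeated escape. The match alone therefore can't show contamination or dismiss an illness.

Your isolate could well be one of those descendants. But you are asking only whether it is the Enteritidis outbreak strain. Whether it came from food, laboratory exposure or a contaminated plate, it is Typhimurium, thousands of SNPs away.

Apply your normal threshold and report the isolate as outside the outbreak cluster. That answer needs no investigation of its origin.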